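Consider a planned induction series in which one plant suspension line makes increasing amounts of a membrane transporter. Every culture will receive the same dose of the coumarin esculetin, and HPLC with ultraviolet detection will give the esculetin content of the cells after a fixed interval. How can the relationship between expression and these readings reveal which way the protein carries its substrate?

The natural first move is to plot cellular esculetin against expression and call an upward slope import. To see what that assumes, follow the dose.

1. Cells contain free parent P and conjugates G, so C = P + G. The medium contains M, counting both forms.
2. The esculetin peak reports only P = fC, where f is the unconjugated fraction.
3. Inferring C from P assumes that f stays constant. That fails for NtPDR3 in fraxetin-fed tobacco BY-2 cells, where the exporter can raise P while G drops about fivefold. It therefore needs checking here.
4. Compare fed and unfed cells by LC-MS. If conjugates appear, calibrate them and sum the moles of all forms in each fraction.
5. Retention, R = C/(C + M), then needs no assumption about f. Recovery, (C + M)/dose, reveals unequal losses.
6. Conjugation traps compound, so slower conjugation also lowers R. Attributing a fall to transport assumes unchanged metabolism, which is why independent evidence, such as diminished secretion after silencing, matters.

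Plot R against expression, and read falling R with rising M and steady recovery as probable export.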